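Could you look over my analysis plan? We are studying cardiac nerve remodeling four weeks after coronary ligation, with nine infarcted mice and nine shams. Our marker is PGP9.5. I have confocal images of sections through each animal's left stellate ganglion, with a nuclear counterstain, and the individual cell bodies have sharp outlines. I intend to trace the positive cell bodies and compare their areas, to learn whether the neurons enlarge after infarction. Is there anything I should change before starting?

What matters here is that you are outlining individual neurons in the stellate ganglion, which lies outside the heart and contains no cardiac muscle. PGP9.5 causes trouble when its total amount in ventricular tissue is read as nerve supply. Cardiomyocytes make most of that protein even in healthy mice, and they make more after infarction. They cannot contribute to your outlines, so go ahead as planned.

1. Code the images so that whoever traces them does not know the group.
2. Choose sections at regular intervals through each ganglion, far enough apart that no neuron is measured twice.
3. Trace PGP9.5-positive cell bodies that show a clear nucleus, using the same inclusion rule throughout.
4. Convert the outlines to square micrometers and calculate a mean for each mouse.
5. Compare the nine infarct means with the nine sham means, and give the difference with its confidence interval.

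Describe the outcome as the cross-sectional area of stellate neurons. Your existing stain is suitable for that measurement, and you have no need to add a myocyte marker.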